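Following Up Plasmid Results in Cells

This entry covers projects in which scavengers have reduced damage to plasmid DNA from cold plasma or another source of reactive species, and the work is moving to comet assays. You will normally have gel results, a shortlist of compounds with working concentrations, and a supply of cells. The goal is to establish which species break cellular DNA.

A comet records breaks from everything the cell has encountered, including additives that protect naked DNA. Carboxy-PTIO alone can yield some 60% damage in lymphocytes, with plasma adding nothing. Experience differs, and elsewhere it can be harmless or protective, so check each cell type yourself.

1. Prepare unexposed scavenger-only slides under your exact assay conditions, with solvent, buffer and positive controls. This matters most, because apparent failure to protect is otherwise uninterpretable.
2. If damage exceeds buffer beyond replicate spread, cut the dose or incubation and retest on plasmid, since milder conditions may be ineffective. Substitute another compound if necessary.
3. Plot raw time courses from zero, below the assay ceiling, from at least three independent experiments. High, flat curves reveal reagent damage.
4. Compute protection as 1 − (increase with scavenger)/(increase with vehicle) only when baselines are low and alike, because toxic compounds can otherwise appear fully protective.
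5. Corroborate with an unrelated scavenger, because few are specific.
6. Record the cellular role as undetermined whenever the scavenger-only control is absent or elevated, because the reagent may explain the breaks.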